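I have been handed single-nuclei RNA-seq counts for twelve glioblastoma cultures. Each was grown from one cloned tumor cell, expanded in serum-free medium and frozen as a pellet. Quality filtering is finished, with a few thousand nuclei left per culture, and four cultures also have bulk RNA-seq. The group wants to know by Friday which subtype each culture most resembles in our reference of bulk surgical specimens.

Most people would start by adding up every nucleus in a sample and classifying the total. Is there any reason for me not to?

With tumor tissue, there would be. Stromal and immune nuclei are recovered in proportions that need not match their share of bulk RNA, and they can drag a tumor toward the wrong subtype. There I would sum only neoplastic nuclei. But each of these cultures descends from one tumor cell, so I have no normal population to remove. Filtering for malignancy would only lose counts.

I will therefore sum raw counts over all retained nuclei, quantile-normalize to the reference's log-scale distribution and correct platform offsets. Then I will center the reference's clustering genes consistently, project into its fixed embedding and read off the neighboring labels.

Labs report mixed results when carrying bulk labels over to nuclei, so I should check the four bulk pairs, along with subtype markers. I will also tell the group that a subtype defined largely by immune or stromal expression may have no good counterpart in culture.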